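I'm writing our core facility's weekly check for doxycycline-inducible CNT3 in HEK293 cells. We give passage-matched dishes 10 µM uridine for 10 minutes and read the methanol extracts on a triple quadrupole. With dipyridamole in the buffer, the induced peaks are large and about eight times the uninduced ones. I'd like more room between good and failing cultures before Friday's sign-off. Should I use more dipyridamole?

Try weaker blockade first. Dipyridamole can lift the uninduced uridine signal severalfold and cost you about half your ratio, despite those large peaks. Your instrument also measures native uridine, which may be held inside when ENT1 and ENT2 are both blocked, though nobody should treat that mechanism as established.

Before Friday, split one good culture into induced and uninduced sets. Assay triplicates with 50 nM nitrobenzylthioinosine (NBMPR), which blocks ENT1, alongside 5 µM dipyridamole and inhibitor-free buffer. Keep your uridine dose and timing, and add uridine-free dishes to all three treatments. If dipyridamole raises those blanks, retention is likely.

Correct for protein, then rank the treatments by induced divided by uninduced. Don't subtract the blanks, since the small remainder would make your weekly ratios jump around. NBMPR will probably come first, with plain buffer nearly as good, but the evidence is narrow, so follow your own ranking.

Base the acceptance limit on several good batches under the chosen treatment. If a client brings another substrate, compare all three afresh.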